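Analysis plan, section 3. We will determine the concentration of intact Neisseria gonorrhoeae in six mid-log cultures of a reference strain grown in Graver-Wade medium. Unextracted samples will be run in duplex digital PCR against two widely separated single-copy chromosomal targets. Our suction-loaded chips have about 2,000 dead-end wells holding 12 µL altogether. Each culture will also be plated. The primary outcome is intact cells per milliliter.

Cells will enter the wells before they contact any PCR reagent. Master mix can lyse gonococci, so premixing would let released DNA scatter, lowering the cell count and inflating free DNA. Hurrying only shortens that exposure. A cell that lyses after confinement still leaves both targets in one well.

We will first load 2.5 µL of culture diluted in fresh medium to contain roughly 250 colony-forming units. We will then load 8 µL of cell-free PCR mix containing 5 µL of 2x master mix, seal immediately with oil, and cycle, beginning with 10 minutes at 95°C.

Mean cells per well will be calculated as ln[q0/(qA × qB)], where qA and qB are the fractions negative for each target and q0 is the fraction negative for both. We will multiply by well count and dilution factor, then divide by the milliliters of suspension in those wells.

Validation will include plate counts across a dilution series and a supernatant control, which should give few double positives. Because the advantage over very rapid premixing has not been quantified, a premixed aliquot will run alongside.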